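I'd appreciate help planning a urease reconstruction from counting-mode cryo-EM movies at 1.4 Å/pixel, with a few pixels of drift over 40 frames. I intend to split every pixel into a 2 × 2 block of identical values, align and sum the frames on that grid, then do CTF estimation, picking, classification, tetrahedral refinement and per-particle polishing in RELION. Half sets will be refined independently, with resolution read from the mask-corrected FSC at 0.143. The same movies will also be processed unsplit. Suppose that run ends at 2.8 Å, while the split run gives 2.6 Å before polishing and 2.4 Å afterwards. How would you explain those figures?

At 1.4 Å/pixel, the Nyquist limit is 2.8 Å, so your unsplit run has reached the limit of its grid. A counting detector still responds to finer detail, but records it aliased into lower frequencies. Drift between frames, and the differing positions and orientations of particles, sample the structure at many sub-pixel offsets. When these are aligned on a finer grid, the true high frequencies add coherently while the misplaced copies average away.

Since duplicating pixels adds nothing to any single frame, could the gain be over-fitting? Noise would have to agree between the half maps. Duplication keeps each particle's noise within that particle, your halves are refined independently, and the FSC is corrected for masking. Polishing also keeps the half-set references separate. Splitting therefore provides no route to shared noise that would explain a 0.4 Å gain. The extra information comes from combining many differently offset observations.

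The figures thus reflect a real improvement. The unsplit reconstruction stops at 2.8 Å because of sampling. The 0.7 Å grid removes that ceiling and retains finer signal through alignment and averaging, giving 2.6 Å. Polishing then corrects each particle's motion and weights the frames for radiation damage, placing that signal more accurately and reaching 2.4 Å, about 17% beyond the physical Nyquist frequency.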